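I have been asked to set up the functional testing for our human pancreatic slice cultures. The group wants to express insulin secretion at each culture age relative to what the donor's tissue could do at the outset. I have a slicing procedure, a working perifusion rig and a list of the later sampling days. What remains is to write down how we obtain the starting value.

My instinct is to measure straight after slicing, when the tissue seems closest to the donor. But cutting dampens glucose-stimulated secretion for a while, probably through stress, and the ordinary preincubation and washout appear too short to undo it. Dividing by that depressed value would inflate every later result.

I will therefore schedule the starting measurement after about 24 hours in culture. The slices need good oxygenation while they wait, so I will put at most three in each coated, gas-permeable 35 mm dish at 30 °C. They get 1 mL of medium with protease inhibitors, renewed every 8–12 hours.

The usual washes follow, then low glucose, high glucose, low glucose and KCl. I will normalize each fraction to mean basal insulin and compare curve areas only within a donor.

I should not claim that this equals secretion in the living person, or that one day is the best interval, since little evidence exists. Running adjacent slices with and without the rest will tell me how much it matters here.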